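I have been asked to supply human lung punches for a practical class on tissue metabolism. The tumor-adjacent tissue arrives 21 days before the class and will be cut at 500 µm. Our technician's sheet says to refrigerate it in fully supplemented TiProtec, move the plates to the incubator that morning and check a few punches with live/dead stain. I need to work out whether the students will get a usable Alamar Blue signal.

A quick pass on the stain could declare the punches ready when much of their metabolism has gone. It reports membrane integrity, which looks much the same with or without the iron chelators in supplemented TiProtec. Yet after three weeks and rewarming in that solution, those chelators can roughly halve the activity my students would otherwise see.

I will make the solution without deferoxamine or LK 614. After resting the slices overnight, I will take a baseline reading and refrigerate each 4 mm punch in 500 µL with 1% penicillin/streptomycin. On class day, the punches get three hours at 37 °C in that liquid, followed by two hours with Alamar Blue in warm, phenol-red-free DMEM/F-12. Students will calculate 100 × (stored − blank) / (baseline − blank), and I expect a little over half to remain.

That expectation rests on few donors, so I will rehearse the full 21 days with spare tissue split between both recipes. I will also ask whether a delivery within two weeks of the class is possible.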